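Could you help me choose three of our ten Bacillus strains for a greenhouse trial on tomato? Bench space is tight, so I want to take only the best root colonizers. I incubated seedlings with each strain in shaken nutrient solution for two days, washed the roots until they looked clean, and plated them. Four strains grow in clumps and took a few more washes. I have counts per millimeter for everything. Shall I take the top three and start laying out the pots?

Hold off on the shortlist, because the material you washed away may have been most of those four strains' root population. Clumping Bacillus can form a coat thicker than the root itself, and it comes off easily. Your extra washes would have penalized those strains further. No correction factor can repair the counts, so I would rerun the screen and add a test of movement between plants.

1. For each strain, colonize two groups of six or more matched seedlings for 48 hours, along with a few for photography.
2. Give every seedling just two slow dips in fresh solution, leaving any clinging material alone. Photograph the extra seedlings in their wells and again after dipping.
3. Harvest the first group for direct counts.
4. Put each intact seedling from the second group into fresh solution next to a sterile one, noting which is which. Add no bacteria. After 48 hours at about 90 rpm, dip and harvest the new root. This is the measurement most likely to change your shortlist.
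5. Vortex each harvested root for five minutes with glass sand in 1 mL of saline. Check under the microscope for remaining clumps or chains, which lower counts, and plate dilutions.
6. Calculate colony-forming units per millimeter as colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm). Rank the mean log values for each assay separately.

If the same three strains lead both lists, take them. If the lists differ and your photographs show large losses, lean on the counts from the new roots. Those reflect donor load, dispersal, attachment and growth together, and they also lose some cells to rinsing.

This approach rests on hydroponic work with descendants of one Bacillus strain. Neither assay is known to predict survival in soil or better plant growth, so measure both outcomes in your pots.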